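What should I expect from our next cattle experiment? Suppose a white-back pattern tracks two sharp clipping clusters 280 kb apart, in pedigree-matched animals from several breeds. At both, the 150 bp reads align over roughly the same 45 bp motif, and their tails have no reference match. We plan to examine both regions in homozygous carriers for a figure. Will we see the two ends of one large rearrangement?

Breed structure is unlikely to explain the association, given your matched animals from several breeds. The telling detail is that the reads are held in place by a short sequence found at more than one address, while the rest of each belongs nowhere. That is how DNA missing from a reference can appear after alignment. Its reads attach to available copies of a repeat and are cut off where the copy ends. Only carriers have those reads to contribute, so even a wrong address tracks the trait.

Your motif could be drawing reads from a single extra segment to both positions. I would therefore expect additional sequence at one site and ordinary reference sequence at the other, although the alignments cannot say which, or guarantee that either is the source. A figure showing a 280 kb event would probably exaggerate the variant greatly.

Draw no breakpoint yet, because a sharp, trait-linked cluster can sit at a perfectly intact site. Check the whole interval for further clusters, then sequence across each one using long-range PCR and long reads in your homozygotes and in noncarriers. Keep the primers outside the motif, and be ready for one product to be much larger than predicted. Polish that allele with your short reads, add it to the reference and remap. If it is the sole cause, you should see carrier reads crossing its junctions unclipped, a deletion in noncarriers, and no cluster left at either original position.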